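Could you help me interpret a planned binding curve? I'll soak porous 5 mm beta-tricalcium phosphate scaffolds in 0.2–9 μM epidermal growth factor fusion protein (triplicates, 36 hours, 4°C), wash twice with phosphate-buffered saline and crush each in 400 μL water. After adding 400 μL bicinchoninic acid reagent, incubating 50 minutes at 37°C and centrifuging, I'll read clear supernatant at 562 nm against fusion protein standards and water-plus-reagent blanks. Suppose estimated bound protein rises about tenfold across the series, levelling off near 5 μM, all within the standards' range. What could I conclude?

I start with what makes the purple colour: protein reduces copper, and bicinchoninic acid captures the product in a soluble complex. Protein still stuck to crushed mineral can therefore contribute, and centrifuging removes the particles that would scatter light. Adsorbed protein may react somewhat differently from dissolved standards, which would affect the absolute amounts more than the curve's shape.

Could the ceramic supply the signal? The water blank doesn't account for it, but every tube contains about the same amount of mineral. Its background should be roughly constant and no larger than the lowest reading, so it cannot explain a tenfold rise. A buffer-soaked scaffold would measure that offset.

What would I see if nothing bound? Soaking solution left in the pores after two washes could give a signal, but it would rise roughly in proportion to concentration, nearly doubling between 5 and 9 μM. The plateau argues against carryover dominating. Nor is the assay likely to be reaching its ceiling, since the readings lie within the standards' range.

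I would conclude that the fusion protein binds the scaffolds in a concentration-dependent, wash-resistant way, approaching saturation near 5 μM under these conditions. That is a sensible coating concentration, and the plateau estimates capacity per scaffold. I would treat the half-maximal concentration as an apparent loading value rather than a dissociation constant, because binding depletes the solution and washing disturbs equilibrium. Whether the fusion partner causes the binding, and whether the bound growth factor remains active, are separate questions.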